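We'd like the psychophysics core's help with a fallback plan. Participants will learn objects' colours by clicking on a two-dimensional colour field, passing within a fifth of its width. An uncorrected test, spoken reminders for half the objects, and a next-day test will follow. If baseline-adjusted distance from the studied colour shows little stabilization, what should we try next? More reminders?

Your acceptance zone is wide enough for people to learn a neighbouring answer and keep it. From such a starting point, an answer can change substantially while remaining about equally wrong, and adjusting for its earlier wrongness won't reveal the change.

Someone might learn too pale a green, then slide toward blue overnight. A reminder would probably preserve their pale green and earn little credit, so extra reminders could disappoint too. I'm extrapolating from location memory, so treat this as a possibility to test.

Write a second score into the plan now: the distance on the field between each object's first and next-day choices. Remove likely first-test guesses and match the sets on initial error. Before unblinding conditions, check whether that distance averages below next-day error for most participants. If so, use it as the primary test of stabilization, reporting accuracy too. If not, retain your original score, and consider more reminders should it show little.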